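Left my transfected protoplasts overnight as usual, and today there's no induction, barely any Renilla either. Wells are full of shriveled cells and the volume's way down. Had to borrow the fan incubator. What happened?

The fan almost certainly dried out your wells. As water evaporated, the mannitol and salts became concentrated enough to shrink and kill the protoplasts. That accounts for losing both Renilla and induction, so there's no reason yet to doubt your DNA or treatment.

To confirm it, compare the edge and center wells. Drying is usually worst at the corners and on the side facing the fan. Measure what's left in a few with a pipette: losing a third of the volume takes 0.5 M mannitol to 0.75 M. Heat could have contributed too, especially if that incubator has no cooling, so leave a thermometer in water on the same shelf and check that it holds your usual temperature, typically 22 to 25°C.

I'd repeat the experiment. Topping up won't revive collapsed cells, and even surviving center wells have had enough osmotic stress to make their responses unreliable.

Next time, use your usual incubator or a drawer in a room that stays around 22 to 25°C, keeping the lighting as close to normal as you can. If you have to borrow this one again, fill the outer wells with sterile water, keep samples in the inner wells and wrap the lid edge with Parafilm. Put the plate in a closed plastic box lined with wet paper towels, away from the direct airflow. The box does most of the work. Keep your normal culture volume, since deeper liquid reduces aeration.

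Before spending more cells, leave a plate of medium in that setup overnight and weigh it before and after. Each milligram lost is about a microliter, and you want to lose less than roughly 5% of the liquid. On the repeat, look at the cells just after transfection and again in the morning, and keep a few wells in a second humid box on the bench. If volumes hold but only the incubator cells die, check its temperature overnight. If both sets die, remake the incubation solution and check your PEG washes.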